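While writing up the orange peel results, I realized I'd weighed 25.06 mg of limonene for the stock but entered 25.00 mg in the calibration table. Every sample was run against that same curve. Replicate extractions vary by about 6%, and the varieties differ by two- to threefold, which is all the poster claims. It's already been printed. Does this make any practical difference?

No, it makes no practical difference, and the poster can stay as printed.

Your stock was 0.24% more concentrated than the calibration table says, so the reported concentrations are all about 0.24% low. A result of 10.00 mg/g, for example, would become 10.02 mg/g. That shift is about one twenty-fifth of the variation between your replicate extractions. Because every sample used the same curve, it also cancels exactly when you compare varieties, leaving the two- to threefold differences unchanged.

Note the actual mass in your notebook so that the records agree. For the write-up, either enter 25.06 mg and reprocess or multiply the existing concentrations by 1.0024. If you're still using that stock, update the saved method too, so that the old value doesn't carry into the next batch.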